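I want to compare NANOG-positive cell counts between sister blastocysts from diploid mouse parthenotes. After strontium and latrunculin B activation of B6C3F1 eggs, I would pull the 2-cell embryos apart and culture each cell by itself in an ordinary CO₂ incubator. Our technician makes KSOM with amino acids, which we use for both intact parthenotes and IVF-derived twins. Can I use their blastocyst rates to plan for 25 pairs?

No. Both those groups thrive in home-made KSOM(aa), but single blastomeres from parthenotes reach blastocyst erratically in it, for unknown reasons. You would fall far short of 25 pairs.

Begin with a commercial single-step human IVF medium, for example SAGE 1-Step. Share the pairs from one activation between the two media, with both sisters in the same one and intact parthenotes beside them. Score each pair as two, one or zero blastocysts. Drop the home-made medium unless it matches the commercial one, and budget eggs from your own two-blastocyst yield, allowing for activation, splitting and imaging losses.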